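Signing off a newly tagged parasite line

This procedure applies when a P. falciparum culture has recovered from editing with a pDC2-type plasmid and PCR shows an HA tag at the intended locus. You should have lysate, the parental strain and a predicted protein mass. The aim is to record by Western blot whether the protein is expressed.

1. Check whether Cas9 carries 3xHA. It can persist after brief selection, producing signals around 168 kDa and, presumably through breakdown, 95 kDa.
2. If so, for 90–100 kDa targets, include stage-matched parasites containing HA-Cas9 alone, because the parent shows neither signal.
3. Require their 168 kDa band, since a control without Cas9 cannot reveal fragments.
4. Separate thoroughly, because target and fragment may nearly coincide. Accept only bands absent from both controls.
5. Resolve overlaps with a target-specific antibody, another tag or a verified Cas9-free clone, because integration PCR cannot identify bands.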